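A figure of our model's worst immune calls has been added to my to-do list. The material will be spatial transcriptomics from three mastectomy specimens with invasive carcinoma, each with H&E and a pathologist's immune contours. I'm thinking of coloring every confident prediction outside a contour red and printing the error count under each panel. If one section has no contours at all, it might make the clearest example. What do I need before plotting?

A quick version of this figure would paint any real but unmarked infiltrate red. Contours on breast cancer sections can miss infiltrates entirely, which inflates the error count, and a section without contours can still contain them. I can't use that one as a negative control.

So I'll leave contoured spots as positives and get the would-be red spots reread. My cutoff for unmarked spots is a predicted immune proportion above Q3 plus 1.5 interquartile ranges. I'll match their number with random other spots from the same section, add contoured spots where I have them, and crop 100 × 100 microns of H&E around each.

The reader must be a different pathologist who sees no groups, predictions or contours, and who simply scores infiltration 1, 2 or 3 from low to high. A one-sided Wilcoxon rank-sum test will tell me whether my candidates beat the random background. The contoured spots will show what an accepted infiltrate earns.

For now I'll plot the disputed spots in gray. After grading, confirmed infiltrates get their own color, and unsupported calls turn red.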